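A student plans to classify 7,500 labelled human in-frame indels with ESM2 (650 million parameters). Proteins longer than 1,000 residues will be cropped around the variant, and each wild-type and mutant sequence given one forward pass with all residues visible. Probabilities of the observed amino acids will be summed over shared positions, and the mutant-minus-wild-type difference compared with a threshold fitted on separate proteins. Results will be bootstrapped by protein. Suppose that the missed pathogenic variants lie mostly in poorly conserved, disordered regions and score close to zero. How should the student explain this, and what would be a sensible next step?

Your score measures how much an indel changes the model's confidence in the remaining residues. In a fold, twenty neighbours each losing roughly 0.05 would give a difference of −1. In a weakly coupled, disordered stretch, three losing 0.02 would give only −0.06.

I wondered whether leaving residues visible saturates the probabilities and hides those changes. It does compress them, but ESM2's training includes randomly substituted residues, so it doesn't simply copy its input. Confidence might be roughly 0.95 or more at conserved sites and 0.5–0.8 in disorder. The ceiling should therefore matter most at conserved sites, whereas your misses lie elsewhere. Masking would have to separate pathogenic from benign indels in these regions, and it probably won't add much where context predicts so little. Masked rescoring of a small subset would check this cheaply.

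The student should explain the misses as a limit of scoring by evolutionary sequence constraint. These variants may disrupt short binding motifs, degrons, modification sites or splicing while barely affecting neighbouring predictions, so near zero does not mean benign. Next, I would report performance separately for ordered and disordered regions, check the misses' clinical evidence, and test whether motif and splicing annotations distinguish them from benign disordered indels in held-out proteins.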